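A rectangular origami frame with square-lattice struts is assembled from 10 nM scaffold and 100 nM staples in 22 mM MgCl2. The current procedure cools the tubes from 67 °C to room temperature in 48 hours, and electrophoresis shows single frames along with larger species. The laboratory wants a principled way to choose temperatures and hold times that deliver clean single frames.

Scattered intensity scales roughly as particle number times mass squared. Small staples therefore contribute little, while folding, which about doubles each scaffold's mass, raises the signal markedly. Denature, then record 350 nm scattering for 30 minutes per 1 °C downward step. Large rises locate folding, and plateau times give the holds, often totaling 1–4 hours. Later warmth adds little folding but apparently lets frames associate, so 48 hours is no safeguard. Program 67 °C for 15 minutes, those holds, then rapid cooling to 4 °C. Aggregation also raises intensity, so confirm by gel and imaging.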